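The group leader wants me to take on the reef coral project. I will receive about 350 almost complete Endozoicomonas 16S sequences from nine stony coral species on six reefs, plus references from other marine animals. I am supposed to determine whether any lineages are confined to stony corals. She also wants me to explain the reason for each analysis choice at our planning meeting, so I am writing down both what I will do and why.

One tree would overstate my evidence. With this many sequences, likelihood, parsimony and Bayesian trees disagree pairwise on around two-thirds of their splits, though several host-specific clades persist. The disagreement is established, but its cause is unknown, and I should tell her so.

First I'll type all sequences using differences between 16S copies from single genomes, keep the dominant type and count losses by host. My reason is that divergent copies exist and could group by copy instead of by organism. That is only a possibility, and filtering has no demonstrated benefit. The trees disagree even afterward.

Then I'll realign, including the other hosts, and run all three methods, checking Bayesian convergence. I'll measure each pair's fraction of unshared splits and build a strict consensus of the clades common to all. This removes groupings that depend on which method I chose. Whether the survivors match genome trees is still unknown.

I'll call a survivor specific only if it comes entirely from stony corals, covering several species and reefs. Anything that collapses goes down as unresolved.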